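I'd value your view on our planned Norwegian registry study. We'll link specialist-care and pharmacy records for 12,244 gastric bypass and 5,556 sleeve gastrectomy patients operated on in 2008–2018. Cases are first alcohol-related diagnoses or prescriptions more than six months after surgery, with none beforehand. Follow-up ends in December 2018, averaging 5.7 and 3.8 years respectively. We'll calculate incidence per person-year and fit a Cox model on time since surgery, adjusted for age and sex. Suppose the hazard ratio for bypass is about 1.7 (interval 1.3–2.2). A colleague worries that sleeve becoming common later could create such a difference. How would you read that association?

Your colleague's concern has two parts, follow-up length and calendar period. Longer follow-up gives bypass patients more time to become cases, and could distort even the rates per person-year if risk rises with time since surgery. Your Cox model deals with this by comparing patients at the same postoperative time. The estimate will mainly reflect the years in which both groups are well represented.

Calendar period isn't removed by that time scale, since diagnosis, prescribing and patient selection may have changed. However, the mean follow-up times suggest that the groups' operation dates differ by only about two years on average, within an overlapping period. As a rough calculation, a smooth trend would need recorded incidence to fall by nearly a quarter with each successive operation year to produce 1.7 by itself. That is implausibly steep, and any improvement in detection over time would instead raise the sleeve rate and shrink the ratio. A related possibility is that the earliest patients have less preoperative registry history, so some old alcohol problems appear new. This could inflate the bypass rate somewhat, but it mainly concerns the first cohorts and is unlikely to account for a 70% excess.

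The operations also weren't randomly assigned, so unrecorded drinking or psychiatric history could differ. Such a factor would need to be both strongly predictive and markedly unbalanced. Even one that tripled risk would have to be present in roughly half of bypass patients against a tenth of sleeve patients.

I would read the result as a credible association: bypass patients have about a 70% higher hazard of a first recorded alcohol-related diagnosis or prescription, with an interval of 30 to 120%. Rapid alcohol absorption after bypass makes that plausible, although the study alone can't establish causation. Stratify by operation year to answer your colleague directly, and report cumulative incidence at five years for scale. I would expect the estimate to move modestly and the association to remain.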